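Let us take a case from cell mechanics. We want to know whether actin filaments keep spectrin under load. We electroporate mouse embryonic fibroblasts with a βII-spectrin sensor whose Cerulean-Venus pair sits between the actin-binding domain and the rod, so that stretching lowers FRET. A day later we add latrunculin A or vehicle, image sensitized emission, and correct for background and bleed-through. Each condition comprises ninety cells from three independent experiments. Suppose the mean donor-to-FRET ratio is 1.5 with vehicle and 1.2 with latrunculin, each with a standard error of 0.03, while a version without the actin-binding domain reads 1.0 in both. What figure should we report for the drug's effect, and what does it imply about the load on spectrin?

I get a fall of 0.30, or 20%, with a standard error of about 0.04. But the unloaded sensor reads 1.0, so I should compare the excess over that floor, which drops from 0.5 to 0.2. The treated value remains above the floor, so the response has not bottomed out.

Could expression level explain this? Taking a ratio cancels abundance to first order, leaving mainly FRET between neighbouring molecules. At a rough 1–10 µM, sensors would be 50–120 nm apart, against a Förster distance near 5 nm. Cortical crowding narrows that gap, but it would have to differ systematically between arms. The drug is added after transfection and acts within minutes, whereas sensor abundance changes over hours. The unchanged control also argues against an optical artefact, so I doubt that either explains a shift of seven standard errors.

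I would report that latrunculin lowers the donor-to-FRET ratio by 0.30 ± 0.04 (20%), removing about 60% of the signal above the unloaded control. This supports the view that actin filaments keep spectrin under load. I would not call it a 60% fall in force, because the ratio is uncalibrated and need not be linear in force. The remaining 0.2 could reflect surviving filaments or other attachments.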